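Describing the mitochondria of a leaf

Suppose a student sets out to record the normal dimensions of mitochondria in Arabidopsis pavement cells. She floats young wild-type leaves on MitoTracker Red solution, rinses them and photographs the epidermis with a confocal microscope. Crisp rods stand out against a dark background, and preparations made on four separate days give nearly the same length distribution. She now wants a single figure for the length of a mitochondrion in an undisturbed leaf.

The customary approach is to average these lengths and call the result normal, but MitoTracker Red can make mitochondria appear larger and more elongated than protein markers do. Four matching preparations offer no protection, because all four received the dye.

Native length should be measured in unstained plants that stably express a fluorescent protein, such as GFP directed to the matrix. The student should image the same cell layer after the same light exposure, take each plant's median length and average the medians. Because reporters can also perturb shape, an important result deserves confirmation with an outer membrane marker.

The evidence for the dye effect is limited, and neither its cause nor its usual size is settled. To assess her own protocol, she can stain some reporter plants and handle others identically with solvent alone. With both groups measured in the reporter channel, percentage bias is 100 × (stained / mock − 1), and its confidence interval is estimated across plants.

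Meanwhile, her figures must be labeled as lengths of stained mitochondria, which may exceed native lengths. Staining remains useful for detecting a strong treatment response between identically stained groups.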